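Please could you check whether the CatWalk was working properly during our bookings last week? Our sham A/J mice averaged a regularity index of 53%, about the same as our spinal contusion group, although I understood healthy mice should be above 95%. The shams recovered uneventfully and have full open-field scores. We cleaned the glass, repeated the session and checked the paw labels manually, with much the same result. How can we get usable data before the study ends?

I can't access the CatWalk or its logs, so ask the facility about last week, but my best bet is the A/J strain rather than a fault. Healthy A/J mice can score near 50%, with abnormal print positions and short strides, which can mask a mild contusion. The 95% benchmark does not transfer to your strain.

For usable data, export the paw support percentages from your existing runs, since injured mice can redistribute their weight even when step order is already irregular. Before looking, make girdle support (time on only the two forepaws or only the two hindpaws) your main gait measure and four-paw support secondary. Compare with your own shams using two-sided tests, and report the change of outcome. These measures still need confirming in your mice, especially in females or before eight weeks after injury.

Reanalyse blind to group, keeping only uninterrupted crossings with at least three step cycles, speed variation below about 30% and comparable speeds. A/J are inactive and anxious, so if sham regularity now rises towards 90%, hesitation was the explanation. Include speed as a covariate, because slow walking increases multi-paw support.

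The quickest equipment check is to run three or four healthy C57BL/6 mice alongside your shams with identical settings, adding unoperated A/J if available. If the B6 score well below 80%, have the facility check illumination and detection thresholds, since missed prints from light mice can survive a label check. If only the A/J score badly, it is the strain. A surgical effect is unlikely given their recovery. A/J also lack dysferlin, so check grip strength if yours are older than about five months.

For the remaining sessions, train both groups daily for three to five days in a dark, quiet room, with the home cage at the exit and a familiar treat. Allow 30 minutes to acclimatise and collect three to five good runs each. Avoid prodding, which tends to make them freeze.

If support patterns also overlap, rely on the Basso Mouse Scale and spared white matter, adding ladder errors if your protocol allows. Save every crossing at the final session, including rejected ones, so you can reanalyse after the animals are gone.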